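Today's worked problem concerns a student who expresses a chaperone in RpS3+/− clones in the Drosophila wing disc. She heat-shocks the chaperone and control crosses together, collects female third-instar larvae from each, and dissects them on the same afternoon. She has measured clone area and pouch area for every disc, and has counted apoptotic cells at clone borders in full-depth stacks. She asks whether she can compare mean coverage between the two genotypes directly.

Recall when that comparison misleads. Minute cells cover substantially less of the pouch in males than in females, despite similar border death, so groups with different sex ratios can differ without any effect of the transgene. But look at what she collected. Every larva is female, and both crosses shared a heat shock. Sex ratio cannot contribute here.

She should go ahead. Divide clone area by pouch area, treat each larva as one replicate, and run an ordinary two-group comparison. Her border counts then show whether competitive death changed as well.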